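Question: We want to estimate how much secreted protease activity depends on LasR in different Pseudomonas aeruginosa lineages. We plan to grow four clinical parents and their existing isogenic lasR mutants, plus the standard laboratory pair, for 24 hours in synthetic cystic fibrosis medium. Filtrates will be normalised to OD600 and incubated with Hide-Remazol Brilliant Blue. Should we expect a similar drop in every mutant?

Best answer: You're judging a component's importance by how much output vanishes without it. That subtraction gives too small an answer whenever the output can be maintained another way. People studying DNA-binding proteins meet this when they remove a thymine's methyl group: affinity may scarcely move even though the group matters, probably because the complex adjusts and gains energy from elsewhere.

For you, the missing piece is LasR, and enzymes it doesn't regulate might keep releasing dye. That mechanism hasn't been tested, and I can't predict which lineages will be affected. But expect a clear drop in the laboratory pair, and be prepared for little or none in some clinical pairs. You could wrongly conclude that LasR hardly controls protease secretion in those lineages.

Hide powder can miss a loss that is plain on casein and elastin, where you should expect mutants to lose about two-thirds of their activity or more, although the evidence covers few backgrounds. Make those your measurements. Load 30 µL of filtrate onto 6 mm disks on skim milk agar for 16 hours at 37°C, and assay the same filtrates with Elastin-Congo Red. Calibrate both with dilutions of wild-type filtrate, since zone size isn't proportional to enzyme concentration, and report each mutant relative to its own parent on both substrates.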